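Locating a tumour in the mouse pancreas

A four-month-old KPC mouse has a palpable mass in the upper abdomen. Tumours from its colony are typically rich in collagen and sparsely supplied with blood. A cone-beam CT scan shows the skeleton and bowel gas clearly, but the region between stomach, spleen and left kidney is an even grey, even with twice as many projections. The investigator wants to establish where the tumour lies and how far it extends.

Extra projections reduce noise but cannot separate tissues that attenuate X-rays almost equally. The necessary contrast can come from Fenestra LC, an iodinated lipid sold for liver imaging. Although dense stroma might seem to exclude it, a poor blood supply still permits gradual accumulation. One hour after injection the agent chiefly marks vessels. After a day, the tumour is mottled, with areas ranging from kidney-like dimness to roughly the brightness of liver.

The supplier's dose is therefore given intravenously about 24 hours ahead. Suitable settings are 60 kV, 0.8 mA and 1440 projections, which deliver around 6 cGy. Liver and spleen also enhance and must be recognised by shape and position. The contour should enclose the entire mottled mass, because thresholding can discard its darker parts. Contrast can persist for at least six days, becoming most prominent at the rim.

This behaviour has been described only qualitatively, in few animals, and its mechanism is unknown. New users should confirm it in mice with known tumours and check the location by ultrasound or dissection.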